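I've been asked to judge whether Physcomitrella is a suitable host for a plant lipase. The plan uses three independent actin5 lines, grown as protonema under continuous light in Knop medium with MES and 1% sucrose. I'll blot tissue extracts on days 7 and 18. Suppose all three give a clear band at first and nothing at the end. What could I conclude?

I'd be tempted to write that moss can't sustain this protein. But my three lines would share a single environment, including an additive meant only to help them grow. Replication can't separate a property of the host from an effect of something every culture receives. Nor does a good early sample clear that additive, because effects can take time to develop.

For me the shared additive is sucrose, and this very pattern is a known response to it in lit actin5 cultures: ordinary levels at one week, then essentially none by eighteen days. The mechanism is unknown, so I couldn't claim silencing or proteolysis either. I might reject a perfectly good host because of my medium.

To get an interpretable answer I need to grow without sugar, and that includes glucose, which also costs most of the product and adds no appreciable biomass. I'll use Knop with microelements and 1 g/L MES, pH 5.5, in triplicate for each line. A second set will get 10 µM 1-naphthaleneacetic acid, since auxin can boost product even though it induces caulonema as sugar does. I'll sample both sets through day 18 and judge the host on its best total lipase per flask.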